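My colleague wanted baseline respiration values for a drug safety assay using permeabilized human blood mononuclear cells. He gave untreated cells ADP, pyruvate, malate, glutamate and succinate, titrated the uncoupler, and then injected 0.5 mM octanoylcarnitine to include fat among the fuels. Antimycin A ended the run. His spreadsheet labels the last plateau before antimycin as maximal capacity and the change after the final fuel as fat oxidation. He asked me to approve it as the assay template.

Both labels need revising. Octanoylcarnitine can lower uncoupled flux in these cells, so the last plateau may fall short of capacity. Use the plateau before that injection, minus the antimycin rate.

The late step cannot measure fat oxidation either. In a parallel, coupled chamber, record a baseline with ADP and 0.1 mM malate, add octanoylcarnitine and then cytochrome c, and report the increase.

Because the inhibition is only thinly documented, compare the late injection with a vehicle injection to see how much it matters in this assay.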